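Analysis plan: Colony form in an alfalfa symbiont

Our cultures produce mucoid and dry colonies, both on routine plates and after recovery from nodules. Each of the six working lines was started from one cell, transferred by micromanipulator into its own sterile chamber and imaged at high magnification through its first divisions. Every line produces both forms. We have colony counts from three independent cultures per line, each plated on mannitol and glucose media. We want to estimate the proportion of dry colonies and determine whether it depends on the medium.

A colony can be assumed to represent one strain only when it descends from one cell. Streaking does not guarantee this, because different bacteria can stay attached and even enter a nodule together. When purity rests on streaking and plant passage alone, recurring colony types call for detergent dispersal and a test of whether they breed true. Here, each line was seen to arise from a single cell, and each still gives both forms. A mixed founding clump is excluded, so we will analyze the counts as variation within a strain without further purification.

1. We will score colonies as mucoid or dry at the same plate age, using written criteria. Plates too crowded to score will be excluded, and exclusions will be reported.

2. For each culture and medium, we will calculate the dry proportion as the number of dry colonies divided by the total number scored. Duplicate plates will be pooled within that culture and medium.

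3. We will plot these proportions by line, joining the two values from each culture so that the pairing is visible.

4. We will fit a binomial mixed model with a logit link. Medium and line will be fixed effects, and culture will be a random effect, because colonies from one culture share a history.

5. We will check for excess variation, since a variant arising early can become abundant in a culture. If the model does not absorb that variation, we will use a beta-binomial version.

6. We will report the estimated dry proportion on each medium and the odds ratio between media, with 95% confidence intervals. We will also refit without each line in turn to see whether one drives the conclusion.

The report will describe the lines as dimorphic and state how they were founded. We will not interpret the proportions as switching rates, because they also reflect growth and plating efficiency.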